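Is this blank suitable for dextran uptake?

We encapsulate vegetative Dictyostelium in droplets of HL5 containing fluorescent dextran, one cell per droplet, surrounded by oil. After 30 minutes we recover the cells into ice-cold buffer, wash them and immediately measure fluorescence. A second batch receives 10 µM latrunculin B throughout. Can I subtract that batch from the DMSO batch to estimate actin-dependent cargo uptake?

With one cell per droplet, your amoebae have no neighbours to exchange cargo with. Latrunculin B spoils Dictyostelium transfer controls because it promotes nanotubes between cells, but such connections cannot form during your incubation. Here it inhibits macropinocytosis, as you intend, so go ahead. Match DMSO, timing and washes, and confirm that treated cells remain intact. For each replicate, calculate mean fluorescence with vehicle minus mean fluorescence with latrunculin. This removes autofluorescence, surface-bound dextran and drug-resistant uptake, leaving your estimate of actin-dependent uptake.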